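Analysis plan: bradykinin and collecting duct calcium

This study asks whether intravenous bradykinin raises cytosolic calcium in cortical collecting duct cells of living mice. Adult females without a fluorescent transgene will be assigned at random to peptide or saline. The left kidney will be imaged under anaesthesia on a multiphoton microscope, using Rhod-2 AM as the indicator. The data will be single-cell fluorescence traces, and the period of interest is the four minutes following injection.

Dye delivery. Every later calculation depends on having indicator inside duct cells, so we will load by micropuncture. The simpler subcapsular injection stains proximal tubules but leaves ducts almost blank, even when sulfinpyrazone is included, and would invite a false negative.

With the kidney exteriorised and stabilised, we will inject a filterable green tracer intravenously and locate distal segments by their delayed filling. Rhod-2 AM, dissolved in DMSO and diluted in saline to 100–200 µM, will be infused slowly into a distal lumen or the interstitium alongside it through a sharp tip a few micrometres wide. A capsular blister will prompt deeper placement. We will load several sites, withdraw and wait about 30 minutes.

Inclusion. Ducts must show branching, cobblestone epithelium, continuing flow and cytoplasm clearly brighter than in uninjected tissue. Proximal brightness will not count as evidence of loading. Damaged cells and those with punctate mitochondrial dye will be excluded.

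Recording. We will acquire four minutes before and four minutes after injection at 1 Hz. Untreated cells can reach about three times resting fluorescence, probably through flow-driven purinergic signalling, so a peak following bradykinin is insufficient evidence by itself. Local ATP will end each session, and flat cells that also fail this control will be classed as uninterpretable.

Outcomes. Background-subtracted fluorescence will be divided by its baseline level between peaks. For mean F/F₀ and peaks per minute, we will subtract the baseline value from the post-injection value, average within each mouse, and compare bradykinin with saline. Luminal diameter will be reported alongside, because altered flow could mediate an effect. The percentage of responding cells will not be an outcome, since loading is probably uneven.

Pilot. Support for this delivery route is qualitative and does not favour either lumen or interstitium. We will therefore settle dose and site from duct brightness, and verify signal stability over the entire session, before starting.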